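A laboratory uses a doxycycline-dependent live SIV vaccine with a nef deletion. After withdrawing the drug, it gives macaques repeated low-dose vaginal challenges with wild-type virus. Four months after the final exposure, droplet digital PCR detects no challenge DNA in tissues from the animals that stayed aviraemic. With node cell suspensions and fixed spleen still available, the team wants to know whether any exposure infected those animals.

Only the challenge virus can make full-length Nef, which makes that protein a marker.

**1. Does digital PCR settle the matter?**
No. Infection contained months ago may leave no DNA in the sampled tissue.

**2. How is the marker used?**
Measure node T cell responses to Nef peptides absent from the vaccine, and stain spleen with a wild-type-specific Nef antibody. Accuracy is unestablished, so compare unexposed vaccinees.

**3. Where do animals positive only for these markers belong?**
Reproducible positives form a distinct class, probable controlled or cleared infection, pooled with neither viraemic nor all-negative animals.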